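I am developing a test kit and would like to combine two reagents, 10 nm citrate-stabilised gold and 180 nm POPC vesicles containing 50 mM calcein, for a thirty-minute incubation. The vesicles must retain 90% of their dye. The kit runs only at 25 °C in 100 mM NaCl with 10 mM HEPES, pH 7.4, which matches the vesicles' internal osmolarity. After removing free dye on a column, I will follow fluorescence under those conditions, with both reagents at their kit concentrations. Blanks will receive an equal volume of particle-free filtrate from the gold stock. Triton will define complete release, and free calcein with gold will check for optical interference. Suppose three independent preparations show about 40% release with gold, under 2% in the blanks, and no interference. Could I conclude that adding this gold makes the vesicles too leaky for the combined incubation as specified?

Your limit is 10% release and the supposed result is 40%, so an artefact would have to account for three quarters of the signal to change the verdict. Could the optics do that? Gold absorbs where calcein emits and can quench nearby dye, but your free calcein check shows no such effect. Quenching during the incubation would also tend to hide leakage. An underestimated Triton value would inflate the percentage, but it would have to be about fourfold too low, which is implausible for a detergent that readily dissolves POPC.

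The vesicles could also be losing dye for reasons unrelated to the particles. However, the buffer is osmotically matched, and POPC at 25 °C is far above the phase transition near which it would be especially permeable. Adding the gold stock brings in citrate and dilutes the buffer, but the filtrate does the same, and those blanks release under 2%. Agreement across three independent preparations makes a single fragile batch an equally poor explanation.

The gold itself may well change, because 100 mM NaCl screens the charge that keeps citrate-coated particles apart. The damage might therefore come from clusters, from single particles, or from particles gathering on the membrane. That would matter if you were claiming that dispersed 10 nm gold disrupts bilayers by a particular mechanism. Your question, though, is whether these two reagents can share an incubation, and you are testing them at the kit's own concentrations, temperature and salt. Any aggregation in your cuvette is part of what would happen in the kit, so preventing it would make the test less relevant.

So yes, with that release reached within the thirty minutes, you could confidently conclude that this gold makes the vesicles too leaky for the incubation as specified. They would retain about 60% of their dye where you need 90%. Other coatings or concentrations might behave differently, but your conclusion does not depend on them. Run the experiment as you have designed it.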